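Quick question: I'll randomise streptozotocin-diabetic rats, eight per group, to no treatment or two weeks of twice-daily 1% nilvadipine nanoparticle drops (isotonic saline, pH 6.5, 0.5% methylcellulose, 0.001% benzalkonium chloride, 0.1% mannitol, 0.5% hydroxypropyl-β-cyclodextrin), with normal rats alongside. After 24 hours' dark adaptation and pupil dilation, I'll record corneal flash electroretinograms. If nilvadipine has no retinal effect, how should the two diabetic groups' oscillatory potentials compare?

From the rat's side, the difference between your diabetic groups is 28 brief episodes of being held and having a drop put in the eye. It blinks and grooms, and most of the liquid clears within minutes. The drop is isotonic and only mildly acidic, and methylcellulose is a lubricant. The ingredient most likely to bother the cornea is benzalkonium chloride, since surface damage could alter electrode contact or light entry. But 0.001% is roughly five to twenty times below usual eye-drop concentrations. Even allowing for a more fragile diabetic cornea, it is unlikely to cause enough damage to shift the recording, and very little would reach the inner retina, where oscillatory potentials arise. The mannitol and cyclodextrin amounts are also too small to be plausible retinal treatments.

Handling will cause a short burst of stress hormones and perhaps a rise in glucose. That is small beside sustained streptozotocin hyperglycaemia, and the animal should largely habituate over two weeks. It would take a lasting change in diabetic severity to separate the groups, which a few seconds of restraint is unlikely to produce.

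The rat then spends 24 hours in darkness. If dosing continues during that period, white light would disturb adaptation in the treated group alone, so give those drops under dim red light. With that ordinary precaution and a few hours between the last drop and recording, both groups reach the electrode equally dark-adapted, with the suspension cleared, and undergo the same dilation and recording.

If nilvadipine has no retinal effect, the two diabetic groups should have essentially the same oscillatory potentials. Once diabetic dysfunction has developed, both should show smaller and probably delayed wavelets relative to the normal rats. A vehicle group would make attribution more rigorous, but I would not expect this vehicle or dosing routine to create a difference.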